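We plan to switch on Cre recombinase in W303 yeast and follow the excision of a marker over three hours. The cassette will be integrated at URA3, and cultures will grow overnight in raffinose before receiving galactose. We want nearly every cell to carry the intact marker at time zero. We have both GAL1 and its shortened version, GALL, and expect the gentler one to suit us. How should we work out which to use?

Put Cre under one copy of full-length GAL1. Although GALL is about 50-fold weaker when induced, it leaks more in raffinose. Following the fluorescence signal back to its source shows why this is easily overlooked.

Assume that a reporter is made at a constant rate s and lost by first-order dilution and degradation, at rates g and d. Its amount P obeys dP/dt = s − (g + d)P, so at steady state P = s/(g + d). The instrument reads F = A + cP, where A is autofluorescence and c is the signal per molecule.

Three things follow. First, s belongs to a particular promoter in a particular medium. Choosing GALL for its weakness supposes that truncation lowers s both on and off, which is false in raffinose. Glucose readings cannot reveal this, since both promoters are tight there. Second, a degron raises d and pushes the leak signal down into the background. Third, A must be removed before small signals can be compared.

To assess any further candidate, therefore, integrate a verified single copy driving a fluorescent protein without a degron. Measure it at steady state in your raffinose medium, alongside reporter-free cells. Also measure GAL1 driving the same reporter after overnight induction in log phase, with its own reporter-free control. Then calculate:

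Leak = (candidate in raffinose − its background) / (induced GAL1 − its background).

The shared reporter cancels c, and the shared denominator puts all candidates on one scale.

Excision is permanent, however, and a low average P cannot exclude rare events. Count excised cells after raffinose growth and in an uninduced culture at three hours. If there are too many, try less time in raffinose first, then a second layer of control over Cre. Build the GAL1 strain, maintain it on glucose, and move it to raffinose only to prepare for induction.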